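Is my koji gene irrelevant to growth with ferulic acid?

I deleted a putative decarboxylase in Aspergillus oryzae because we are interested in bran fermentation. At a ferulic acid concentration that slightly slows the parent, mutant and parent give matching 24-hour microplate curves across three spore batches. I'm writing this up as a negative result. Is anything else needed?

Spot both strains on ferulic acid agar and follow their radii for several days before calling this negative. Early turbidity may mostly report spores germinating and making their first biomass. Under furfural stress, a fungal mutant can pass that test and still have distinctly slow colonies. This is documented only sparsely, and you will need the side-by-side comparison to know whether koji behaves similarly.

Add a concentration that strongly inhibits the parent, too, finding it separately for agar and broth. Keep a moderate dose and a solvent control, and match pH, carbon source and inoculum. Use three independent spore batches again.

Treat the fraction germinated, the wait before growth and the later extension rate as three results. For extension, ask what fraction of its untreated speed each strain retains, then divide the mutant's fraction by the parent's. If the answer repeatedly falls below one by more than parental variation, confirm it by complementation on agar, whatever the wells say. If neither format reveals anything, report no detectable sensitivity under those conditions.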